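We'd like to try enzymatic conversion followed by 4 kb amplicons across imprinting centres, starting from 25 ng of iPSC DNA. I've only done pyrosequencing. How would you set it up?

I would convert unsheared DNA, amplify each locus separately, and sequence barcoded amplicons by nanopore. Pilot two or three loci first, such as H19, KCNQ1OT1 and SNRPN. Your 25 ng holds about 7,500 haploid genomes, and only a fraction will remain amplifiable across 4 kb.

1. Extract gently, quantify by Qubit, and check that most DNA exceeds 20 kb. Include blood DNA as a normally imprinted control, and spike in unmethylated lambda and CpG-methylated pUC19.

2. Design primers against one converted strand, as for pyrosequencing, about 26 to 35 bases long and avoiding CpGs. Span a heterozygous SNP that remains distinguishable after conversion, and make amplicons for both spike-ins.

3. Use NEB's enzymatic conversion module, with freshly diluted iron. I would denature with more formamide and less heat than the standard 20% at 85°C, which probably keeps more long strands intact. Elute the oxidised DNA in 6.6 µl, add 13.4 µl formamide, heat at 80°C for 10 minutes and chill. Add the deamination reagents directly to make 100 µl, as APOBEC tolerates this much formamide. The gain is less certain for amplicons than for libraries, so try both conditions on spare DNA. Mix gently, avoid overdrying beads, and elute the converted DNA in about 20 µl.

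4. Use 3 µl per PCR with a uracil-tolerant polymerase such as Q5U or KOD Multi & Epi, since ordinary proofreading enzymes stall. Start around 30 to 35 cycles with four to five minute extensions. Optimise annealing by gradient on spare converted DNA, then run duplicates and a no-template control.

5. Check products on a gel, clean with about 0.6 volumes of beads, barcode and pool equally. Aim for 1,000 full-length reads per amplicon. PacBio HiFi also works well if your core offers it.

6. Align with conversion-aware software and call methylation from C versus T, because PCR erases modifications. Look for lambda below 1% methylation and pUC19 above about 95%.

Intact imprinting gives two roughly equal populations of reads, one methylated and one unmethylated, separating by allele. PCR can favour either, so check the blood control before calling loss of imprinting, which is common in iPSCs. Disagreement between duplicates usually means too few starting molecules, which extra reads cannot fix.

If 4 kb is unreliable, use overlapping 1 to 2 kb amplicons, and confirm the averages by pyrosequencing.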